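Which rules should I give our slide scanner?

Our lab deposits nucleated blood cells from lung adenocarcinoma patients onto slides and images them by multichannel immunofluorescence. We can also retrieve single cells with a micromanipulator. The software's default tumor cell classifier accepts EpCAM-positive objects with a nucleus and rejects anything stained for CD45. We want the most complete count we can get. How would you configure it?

Best answer: Turn off that rejection rule. Genuine tumor cells sometimes bear CD45, possibly transferred in leukocyte vesicles, and a scanner drops them just as a flow gate would.

Add one lineage stain combining CD3, CD14, CD16, CD19, CD20 and CD56. Accept nucleated, EpCAM-positive cells without it, tallying CD45-positive and CD45-negative ones separately. Send EpCAM-positive cells with lineage staining to a review gallery, as some tumor cells also bear CD3, CD14 or CD16. Before ruling on those, look for overlapping leukocytes and ideally pick cells for copy-number profiling. Scan healthy donor slides to measure each category's background.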